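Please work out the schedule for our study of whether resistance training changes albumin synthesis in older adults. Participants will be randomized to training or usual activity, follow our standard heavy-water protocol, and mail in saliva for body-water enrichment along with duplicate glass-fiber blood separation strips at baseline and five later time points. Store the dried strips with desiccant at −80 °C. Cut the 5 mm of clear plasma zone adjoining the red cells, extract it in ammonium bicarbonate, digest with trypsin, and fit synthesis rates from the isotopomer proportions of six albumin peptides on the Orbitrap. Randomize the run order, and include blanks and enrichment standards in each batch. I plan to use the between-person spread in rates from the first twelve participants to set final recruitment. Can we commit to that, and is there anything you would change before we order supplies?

My schedule has to catch albumin while its labeling is still rising. At roughly three to four percent replacement a day, about a fifth will be new after one week and three fifths after four. Sampling for only a few days would give little signal, while sampling after several months would bring everyone toward the same plateau. A month should work well, with saliva accounting for differences in water intake and dosing.

I can imagine the strips yielding quite different amounts of albumin, since hematocrit, drop size and sticking to glass all affect that 5 mm segment. But I am measuring proportions within each peptide, and labeled and unlabeled molecules should travel and extract alike. Albumin is so abundant that even poor recovery should leave plenty, and a little hemolysis is unlikely to overwhelm it. Too many ions could distort the Orbitrap ratios, although the enrichment standards should expose that, and randomized order keeps drift from following treatment. Deamidation in the mail could mimic a mass shift, but those forms usually separate chromatographically, and disagreement among six peptides would flag interference.

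I am therefore fairly confident that the spread will mostly reflect people rather than strips. What troubles me is how loosely twelve people define it. With six per arm, the true standard deviation could plausibly be 0.7 to 1.75 times my estimate. Because recruitment scales with its square, the required sample could be anywhere from half to three times what I calculate. An unusually uniform first dozen could leave the trial underpowered, however good the measurements are.

I will order the supplies and keep the laboratory method unchanged, collecting strips and saliva at baseline and on days 3, 7, 14, 21 and 28 of labeling. I will still set recruitment from the first twelve, but use the one-sided 80% upper confidence limit of their pooled within-arm standard deviation, which means about 60% more participants than the raw estimate suggests.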